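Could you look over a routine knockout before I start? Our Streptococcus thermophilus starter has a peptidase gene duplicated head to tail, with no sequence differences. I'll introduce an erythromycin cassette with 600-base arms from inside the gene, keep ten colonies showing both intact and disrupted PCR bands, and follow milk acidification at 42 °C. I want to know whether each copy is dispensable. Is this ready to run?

Your acceptance test gives the same answer for two different genotypes. With such a test, one outcome can dominate a collection unnoticed, because every member looks correct. Here, those two bands appear whichever copy is hit. Ten normal acidification curves could therefore all describe one mutant, and you might declare both copies dispensable when the untouched one does most of the work.

Identical tandem copies need not be knocked out equally often, and the one you never obtain may drive the trait. Severe, unexplained skew is known at one pneumococcal locus. In your starter it is only a suspicion, but it is cheap to check.

Before running the milk assays, collect about twelve independently transformed clones and add two PCRs. Use a common primer beyond the insertion site, with a partner outside the duplication for the first copy and a partner spanning the junction for the second. Keep clones that retain the duplication. If you have both classes, compare them directly. If you have only one, limit your claim to that copy, and investigate the other by comparing reporters driven by the two upstream regions.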